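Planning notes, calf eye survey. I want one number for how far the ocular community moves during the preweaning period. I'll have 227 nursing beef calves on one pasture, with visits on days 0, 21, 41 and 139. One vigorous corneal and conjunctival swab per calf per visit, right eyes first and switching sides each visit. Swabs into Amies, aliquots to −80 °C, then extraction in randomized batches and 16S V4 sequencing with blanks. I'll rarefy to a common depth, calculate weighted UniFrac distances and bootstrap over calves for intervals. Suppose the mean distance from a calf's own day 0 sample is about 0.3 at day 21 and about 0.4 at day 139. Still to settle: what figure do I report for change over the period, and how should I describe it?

Report about 0.4, with its bootstrap interval, as the mean weighted UniFrac distance between a calf's day 0 and day 139 samples. Describe it as start-to-end dissimilarity within calves, sampled from opposite eyes, and give the 0.3 at day 21 as context.

That pair of visits spans the whole period. Distances don't accumulate along a straight line, so I shouldn't add them, call the 0.1 gap the movement after day 21, or read 0.4 as 40% of taxa replaced. Like any distance between two swabs, it includes ordinary sampling variation.

Could switching eyes be creating the apparent change? That would take a substantial, persistent difference between two eyes that share the same host, dam, dust and face flies, which is unlikely as a general pattern in this herd. Also, days 21 and 139 are both left eyes compared with the same right-eye baseline, so a fixed side difference is present in both figures and doesn't explain the rise from 0.3 to 0.4. The alternating schedule can stay.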